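In chilled Bacillus subtilis cells, cross-linking ParB's N-terminal gate does not measure how much ParB is loaded on the chromosome. ParB with normal CTP hydrolysis gives a barely detectable dimer with the gate cysteine T22C and the cross-linker BMOE, even with every parS site present. Yet wild-type ParB forms bright foci and is enriched near parS. The assay is tempting because purified ParB cross-links well with CTP and parS DNA, but in cells it would make well-localized protein look unloaded.

Blocking hydrolysis does not rescue the assay. The hydrolysis mutants E78Q and E111Q give strong dimers, and removing the eight strong parS sites lowers that signal only mildly. They also form fainter foci and are less enriched at parS, so cross-linking ranks them above wild type while localization ranks them below it.

CTP hydrolysis keeps closed clamps rare in these chilled cells, and without it they accumulate even when strong parS sites are missing. One possible explanation is that much of the wild-type ParB in foci has an open gate. Alternatively, clamps may be closed in growing cells and reopen during chilling and washing. Either way, the dimer fraction does not report loading.

To compare occupancy, keep hydrolysis-proficient ParB and use ChIP-qPCR at parS, flanking DNA and a distant locus. Anti-ParB serum works on untagged protein and avoids tag effects; an mScarlet fusion mildly lowers enrichment. Cross-check by imaging foci. These methods report local enrichment, rather than all DNA-bound ParB. Before comparing totals, check peak widths by ChIP-seq, since hydrolysis mutants spread further. If widths differ, first try summing background-subtracted signal over each whole enriched region as a relative measure.

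To compare gate closure between alleles, a workable protocol is to treat chilled, washed cells carrying ParB(T22C)-HaloTag with 0.5 mM BMOE for 15 minutes on ice, quench, label and run SDS-PAGE. Divide the dimer band by total ParB signal. Don't count on this matching the state in growing cells. As a positive control, run a separate strain with the C-terminal cysteine E279C, and fix the chemistry if it fails.

How the signal behaves in other species, with plasmid ParBs or in unchilled cells isn't established. Whatever your system, cross-link your allele with and without strong parS sites before planning a loading series. If the signals separate clearly, confirm that they track ChIP across your conditions before reading them as loading. If the control works and both are faint or similarly strong, use ChIP and imaging instead.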